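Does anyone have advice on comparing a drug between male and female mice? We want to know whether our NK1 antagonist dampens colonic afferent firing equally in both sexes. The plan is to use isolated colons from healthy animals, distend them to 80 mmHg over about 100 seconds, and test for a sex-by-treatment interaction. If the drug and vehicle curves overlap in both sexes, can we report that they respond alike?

Change the distension to a 1 mL/h fill from 0 to 120 mmHg before comparing the sexes. In healthy mouse colon, NK1 blockade takes around a third off that response but does nothing detectable on your quick ramp. Overlapping curves could therefore just mean that you missed the drug's action twice. Within each sex, assign separate preparations to your antagonist, vehicle and 10 µM aprepitant as the positive control. Calculate the area under each normalised pressure-response curve, and run your interaction test on those areas.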